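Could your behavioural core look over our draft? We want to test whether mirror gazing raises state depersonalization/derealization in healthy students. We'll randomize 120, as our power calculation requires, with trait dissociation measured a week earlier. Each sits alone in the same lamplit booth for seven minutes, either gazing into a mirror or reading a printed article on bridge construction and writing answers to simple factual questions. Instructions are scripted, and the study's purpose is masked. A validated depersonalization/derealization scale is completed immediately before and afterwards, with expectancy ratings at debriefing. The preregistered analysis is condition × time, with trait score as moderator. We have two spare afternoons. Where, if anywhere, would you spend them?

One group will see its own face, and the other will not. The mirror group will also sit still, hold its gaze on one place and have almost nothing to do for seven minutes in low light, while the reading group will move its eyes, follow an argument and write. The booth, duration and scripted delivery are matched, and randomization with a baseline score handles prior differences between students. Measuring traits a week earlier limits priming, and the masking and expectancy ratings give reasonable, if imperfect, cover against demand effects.

Does the difference in activity get in the way of the question? The aim is to learn whether mirror gazing, taken as a whole procedure, raises depersonalization and derealization. Stillness and a steady gaze are part of that procedure, and separating them from the reflection would be a later study of mechanism. For the present aim, the control must fill the same seven minutes without itself producing much detachment.

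That would be a concern if the controls were left staring passively at something in low light, since a rise in both groups could conceal a real effect. These students, however, have to read factual prose, find answers and write them down, which keeps their attention on a concrete task. Both groups also complete the scale before and afterwards, so any change among the readers will be visible, and you can tell a rise at the mirror from a fall over the article.

Go ahead with the 120 participants as drafted. The design needs neither afternoon, though you could use an hour or two to rehearse the script and timing in the booth.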